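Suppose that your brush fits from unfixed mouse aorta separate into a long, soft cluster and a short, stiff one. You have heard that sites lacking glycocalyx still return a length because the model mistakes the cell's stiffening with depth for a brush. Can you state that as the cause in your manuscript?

You can present it as the probable cause. Depleted sites do give short lengths and deep moduli roughly five times those of covered sites, and pooling does lower length and raise modulus. Write those statements without qualification. For the cause, suitable wording is: "The short lengths are most plausibly produced by depth-dependent cell stiffening, although residual thin or collapsed glycocalyx could account for part of them."

Before describing your own sites as depleted, work through these steps.

1. Review the moduli. Fit F = (16/9)E√R δ^(3/2), with probe radius R and indentation δ, near contact for the shallow modulus and near peak force for the deep modulus.
2. Review the lengths. Use the deep fit and its contact position Z₀ to obtain h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9. Here L is length, N is grafting density and k_BT is thermal energy.
3. Plot log deep modulus against log L for a few hundred curves to confirm the split.
4. Expose paired tissue to 5 U/ml hyaluronidase for 2 h. Curves should migrate to the short, stiff cluster, with both centers remaining similar. If they do not, stain for glycocalyx.
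5. If the clusters follow glycocalyx loss, try classification. One approach is a two-component Gaussian mixture on the logged values, keeping the best of 1000 random starts of up to 500 iterations and assigning each curve to its likelier component.
6. If you need cell stiffness, consider using the deep modulus at covered sites and the shallow modulus at depleted ones.

In the manuscript, give the covered fraction on its own, quote L and N only for covered sites, and keep "most plausibly" in the sentence explaining the short lengths.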